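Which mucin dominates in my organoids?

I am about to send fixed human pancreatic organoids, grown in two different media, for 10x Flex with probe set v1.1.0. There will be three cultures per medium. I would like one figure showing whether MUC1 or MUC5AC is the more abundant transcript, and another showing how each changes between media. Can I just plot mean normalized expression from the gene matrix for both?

Best answer: That may serve for the second figure, but the first needs another assay.

Flex probes for the same gene can give very different counts in these cultures, sometimes with one producing nearly everything. You only see their sum. A gene with one productive probe could therefore look scarcer than an equally abundant gene with three. Even balanced probes do not guarantee that two genes are detected equally.

For the media comparison, load the raw probe-by-barcode matrix and total each mucin probe by cell type and culture. See how the counts are divided, then work out a normalized fold change for every probe. Matching changes mean you can plot the default sums. Seek independent confirmation if they disagree by more than your replicates do, if weak probes have too few counts, or if cells that should be negative sit clearly above ambient.

Dropping probes under 20% of the gene's best mean and averaging the rest is an option, but it has no demonstrated accuracy advantage and will not rescue the ranking. Save some RNA from each culture and compare the two mucins by digital PCR.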